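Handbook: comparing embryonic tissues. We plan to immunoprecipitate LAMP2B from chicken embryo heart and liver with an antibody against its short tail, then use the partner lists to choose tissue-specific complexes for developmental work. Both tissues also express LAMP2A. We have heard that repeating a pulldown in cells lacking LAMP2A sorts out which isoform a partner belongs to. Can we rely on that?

1. Blot each tissue's input and eluates specifically for LAMP2A, including matched IgG and anti-LAMP2A pulldowns. The anti-LAMP2B antibody ab18529 recovers substantial LAMP2A from human lysates. If ours behaves similarly, unchecked tissue differences might reflect LAMP2A's partners.
2. Wherever LAMP2A exceeds IgG, try comparable cells lacking only LAMP2A, confirming that LAMP2B and the candidate remain. This is a sensible attempt with no guarantee of an answer, though a partner persisting above background does not require LAMP2A.
3. Keep shared partners unassigned meanwhile, and exclude them when choosing tissue-specific LAMP2B complexes.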